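Anyone culturing MC3T3-E1 bone precursors would assume that skipping trypsin gives an unstressed control. Yet I read that replating triggers Xbp1 splicing, a stress signal, with or without the enzyme. The signal follows cell spreading, possibly through membrane tension, and cells spread either way.

Chick retina has a similar catch. Corners on a cut piece tend to launch a wave of depolarisation that suppresses light responses, probably through slight injury. In both cases, I note, seemingly minor handling provokes the cells.

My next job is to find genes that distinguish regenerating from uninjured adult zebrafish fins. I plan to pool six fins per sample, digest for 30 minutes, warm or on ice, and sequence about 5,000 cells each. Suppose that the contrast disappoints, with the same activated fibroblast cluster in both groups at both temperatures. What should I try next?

My mild option also leaves the disturbance in place, so living cells could answer it in every sample. Ice is my trypsin-free passage, and dissociation is my replating or cut corner. I could overestimate resting activation and wrongly decide that regeneration adds little.

In zebrafish larvae, cold digestion still induces heat shock genes, plus a cold-specific set. For fins that is only a suspicion, but agreement between my digests cannot establish native expression.

Unlike replated cells, mine can't rest for a day and still represent the tissue. I'll instead mark new RNA with 10 mM 4-thiouridine during digestion, in the dark. I'll include an unlabelled digest for background, and intact fins labelled equally long to reveal ordinary fast turnover. After iodoacetamide treatment, I'll remove molecules with at least two T-to-C conversions and recluster with unchanged settings. An induced cluster should weaken or merge with its neighbours.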